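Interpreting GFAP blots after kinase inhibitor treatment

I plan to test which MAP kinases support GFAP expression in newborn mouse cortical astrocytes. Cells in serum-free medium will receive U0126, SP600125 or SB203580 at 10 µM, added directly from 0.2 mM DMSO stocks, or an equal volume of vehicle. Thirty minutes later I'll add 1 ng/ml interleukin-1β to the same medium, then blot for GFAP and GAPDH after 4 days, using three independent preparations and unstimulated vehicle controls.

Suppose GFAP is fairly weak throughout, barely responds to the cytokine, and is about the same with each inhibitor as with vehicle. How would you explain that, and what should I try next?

Let's start with what goes into each well. Getting 10 µM from a 0.2 mM stock is a 1:20 dilution, so we have 5% DMSO, about 0.7 M. Nothing is washed out, so the cells sit in it for four days without serum. That is fifty times the usual 0.1%, and enough that we should expect disturbed membranes and signalling, reduced protein synthesis and probably cell loss.

We might hope the matched vehicle cancels this, but that works only if the cells can still respond. If the solvent has already flattened the response, the inhibitors have nothing left to inhibit. Our unstimulated vehicle controls share the damage, and normalising to GAPDH can hide cell loss while telling us only about survivors.

Could interleukin-1β simply be a poor GFAP inducer here? That is possible, since its effect depends on culture conditions and GFAP turns over slowly. But this would not readily explain weak GFAP throughout in cultured astrocytes, and we cannot assess it at this solvent concentration.

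So the likeliest explanation is DMSO toxicity, and these blots would not tell us whether ERK, JNK or p38 supports GFAP. We should make 10 to 20 mM stocks, giving 0.1 to 0.05% DMSO. First we compare no DMSO, 0.1% and 5%, each with and without cytokine, checking viability, cell number and GFAP against total protein. Once we have a measurable response in healthy cells, we repeat the inhibitors and confirm their action at about 15 to 30 minutes using phospho-ERK, phospho-c-Jun and phospho-MAPKAPK2.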